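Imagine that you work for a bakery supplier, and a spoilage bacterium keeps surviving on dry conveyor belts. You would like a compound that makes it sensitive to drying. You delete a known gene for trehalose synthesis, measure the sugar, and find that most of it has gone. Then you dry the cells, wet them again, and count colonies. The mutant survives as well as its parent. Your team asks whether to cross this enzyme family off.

You have found who makes most of the sugar, but a quieter relative might control survival. Think of Acinetobacter baumannii, where losing PPK1B cuts polyphosphate, yet it takes losing PPK1A to cut biofilm. So search the genome by protein similarity, and list other trehalose pathways too. Delete each copy, and measure sugar and survival separately. Above all, dry the mutants whose sugar looks normal. If no single deletion matters, combine them. Labs disagree on how widely this pattern holds, so test your own organism before crossing anything off.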